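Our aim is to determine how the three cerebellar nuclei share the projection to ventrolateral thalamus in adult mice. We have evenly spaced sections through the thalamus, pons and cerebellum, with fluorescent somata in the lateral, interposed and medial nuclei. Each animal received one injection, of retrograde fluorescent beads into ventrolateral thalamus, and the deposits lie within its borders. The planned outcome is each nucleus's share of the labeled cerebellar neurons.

We will count bead-positive somata stereologically, divide each nucleus's count by the cerebellar total, and summarize these proportions across mice.

Cerebellar origin comes into doubt when AAV1-Cre is injected into the nuclei themselves, because it can also infect parabrachial neurons, probably via the superior cerebellar peduncle, and label their targets. Here the only injection was thalamic, and the projecting cells are identified directly by where their somata lie. That route cannot contribute to our counts, so routine verification of the thalamic deposit is sufficient for inclusion.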